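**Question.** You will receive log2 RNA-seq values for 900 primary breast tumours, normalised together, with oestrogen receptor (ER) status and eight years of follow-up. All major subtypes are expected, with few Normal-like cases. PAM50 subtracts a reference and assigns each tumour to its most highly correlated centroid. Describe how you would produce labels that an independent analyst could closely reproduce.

**Model answer.** The reference is a choice with several defensible answers, made once and applied to every case. Uncertainty calculated after such a choice leaves out the effect of choosing differently. A molar, for example, can be convincingly larger than a developmental model predicts when measured by length, and smaller when measured by area. Neither confidence interval warns of the other verdict.

Here the competing choices are the random, 60% ER-positive subsets from which gene medians are usually taken. Large subsets give small standard errors, but many tumours are almost tied between two centroids, so slight shifts relabel them. Two analysts would disagree on about 5% of calls, some 45 patients, while each believed the list secure.

I would therefore use a median reference, from at least 100 tumours, only for a first classification. Across all 900, I would calculate each gene's mean within each subtype, leaving out the scarce Normal-like group, and average the four means equally so that common subtypes cannot dominate. Subtracting this from the original log2 values and reclassifying reduces disagreement to about 1%. Finally, I would rerun the whole procedure from ten random subsets, report pairwise agreement, and flag tumours that switch or whose top two correlations are close.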